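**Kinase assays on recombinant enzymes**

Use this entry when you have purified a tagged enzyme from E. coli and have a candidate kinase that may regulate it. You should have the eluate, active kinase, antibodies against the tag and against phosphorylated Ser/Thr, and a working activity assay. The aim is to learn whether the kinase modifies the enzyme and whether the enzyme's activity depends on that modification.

Simply adding kinase can mislead you. Host kinases may already have filled the sites and activated the enzyme, even one with no kinase domain. The evidence is thin and the frequency unknown, so check each preparation as follows, unless intact mass spectrometry shows it is unmodified. Conditions are starting points.

1. Dialyze against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT to remove elution components. Add salt if solubility requires it. Save an untreated portion to record the starting state.
2. Incubate with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C. Titrate the dose until the phospho-signal stops falling, because every conclusion rests on this baseline.
3. Carry a mock without phosphatase throughout to reveal handling losses.
4. Repurify so that phosphatase cannot undo the next reaction. Alternatively, add orthovanadate to all samples after checking that downstream enzymes tolerate it. Avoid heat and EDTA with zinc-binding ligases, which they can unfold.
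5. Incubate part of the dephosphorylated protein with kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂ (or the preferred metal), 1 mM DTT and 0.2 mM ATP. Include a kinase-dead control to test whether catalysis is needed, or at least a tag-only control.
6. Blot untreated, mock, dephosphorylated and rephosphorylated samples. Divide phospho-signal by tag signal to correct for loading.
7. Assay equal amounts for activity. With ligases, check that the kinase is not ubiquitinated, since that inflates the ladder.
8. Read both measurements together. Loss and rescue mean phosphorylation probably promotes activity, whereas loss alone could be damage. Activity surviving verified dephosphorylation makes phosphate dispensable in this assay. A resistant signal suggests nonspecific binding or inaccessible sites.
9. Confirm sites by mass spectrometry and mutagenesis before claiming a strict requirement. Test regulation in vivo separately, since purified components cannot establish it.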